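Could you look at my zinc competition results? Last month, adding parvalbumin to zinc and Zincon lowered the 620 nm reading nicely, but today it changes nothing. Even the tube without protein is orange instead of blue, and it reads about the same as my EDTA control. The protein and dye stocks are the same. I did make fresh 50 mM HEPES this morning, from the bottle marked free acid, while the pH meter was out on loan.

Your new buffer is almost certainly too acidic. Unadjusted HEPES free acid sits around pH 5 to 5.5, where Zincon barely binds zinc, so parvalbumin has no blue complex to compete with.

1. Spot the buffer on pH paper, or try zinc and Zincon in last month's buffer, which should give blue.
2. Adjust the HEPES to your previous pH. Reaching 7.5 takes roughly 25 mL of 1 M NaOH per litre, and 8.0 about 37 mL. Use narrow-range strips until the meter returns.
3. Before using more protein, confirm that the 620 nm reading is back and that EDTA removes it.

If the tube stays orange at the right pH, add fresh zinc. Blue then means the zinc was missing or chelated, so remake the mixture in clean plasticware.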